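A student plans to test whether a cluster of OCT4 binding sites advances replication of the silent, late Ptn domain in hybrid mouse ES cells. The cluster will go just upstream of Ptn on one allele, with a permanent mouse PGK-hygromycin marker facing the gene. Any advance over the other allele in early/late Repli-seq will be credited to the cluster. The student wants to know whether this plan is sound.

**Would an earlier edited allele show that the cluster works?**

No. The alleles also differ by the marker, and a short mouse PGK cassette can advance this domain on its own. The same cassette with human PGK gives no detectable advance here, so the two promoters aren't interchangeable.

**How should a marker that stays in be built?**

Use human PGK to drive a short, terminated transcript. A 2.0-kb hygromycin-TK unit with a polyA signal supports selection in 350 µg/mL hygromycin, although marker expression is lower. Don't let it drive the 96-kb Ptn gene, because human PGK then advances timing too. No safe maximum transcript length is established.

**What comparison would justify crediting the cluster?**

Promoter rankings may change with the locus or construct, so make two independent marker-only clones at the same site. In 50-kb windows, calculate log2(early/late) for the edited allele minus the unedited allele, and subtract the corresponding parental difference. Repeat for the cluster clones. Credit the cluster only if its value exceeds the marker-only value by more than replicate variation.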